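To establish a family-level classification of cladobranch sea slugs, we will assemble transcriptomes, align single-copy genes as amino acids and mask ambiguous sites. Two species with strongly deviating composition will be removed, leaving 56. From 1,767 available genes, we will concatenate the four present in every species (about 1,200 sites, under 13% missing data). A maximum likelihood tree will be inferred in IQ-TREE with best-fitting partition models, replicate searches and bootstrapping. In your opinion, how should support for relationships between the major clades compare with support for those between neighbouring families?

Let's count the changes available to support each branch. A 56-species unrooted tree has 53 internal branches, and we are giving it 1,200 sites. Genes recovered in every transcriptome tend to be highly expressed and conserved, and masking removes some of their most variable parts, so perhaps only a few hundred sites are informative.

Suppose, very roughly, that these proteins accumulate 0.0002–0.0005 substitutions per site per million years. Our whole alignment then gains about one change every two to four million years. A branch lasting five million years carries one to three changes, while one lasting thirty million carries seven to eighteen. We need about three uncontradicted changes for 95% bootstrap support, and considerably more where other sites conflict. Support therefore follows the length of the internal branch more than its taxonomic rank. A major clade with a long stem can be recovered well while its position remains uncertain.

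We might hope that neighbouring families will be easier because less later change has overwritten their signal. That helps somewhat, but slow proteins may have recorded almost nothing between closely spaced family divergences. With only four genes, one discordant history or hidden paralogue can also decide a node.

Would the model matter? Removing compositional outliers and fitting partitions reduces bias, and another model might flip weak nodes, but it cannot supply missing substitutions. The filter matters far more, since we have discarded 99.8% of the genes to avoid gaps that likelihood methods usually tolerate well.

So we should expect weak or patchy support at both levels, with no dependable advantage for either. Strong values should mostly mark close relatives and long-stemmed groups, leaving much of the backbone and many interfamily relationships unresolved. Before classifying, we should use the hundreds of genes likely available at roughly 50–80% occupancy, with each major clade represented, and keep groupings that persist across occupancy thresholds, site-heterogeneous models and a gene-tree analysis.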